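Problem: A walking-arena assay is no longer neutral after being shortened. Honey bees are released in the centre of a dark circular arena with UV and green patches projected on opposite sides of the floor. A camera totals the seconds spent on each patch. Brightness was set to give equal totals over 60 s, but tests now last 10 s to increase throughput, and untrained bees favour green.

Explanation: Equal totals apply only to the duration used to obtain them. Time on a patch reflects both how many bees arrive and how long they remain. If UV retains them better, balancing a full minute leaves it so faint that most visit green first. UV makes up the difference late, and a short test ends before it can.

Diagnosis: This account is unproven, and arenas may differ from mazes, so reopen the long recordings. Count which patch each bee reached first, then graph the share of bees on each patch at every second. Look for green leading and UV overtaking.

Correction: Run 10 s trials across a range of brightness ratios. Calculate (tUV − tgreen)/(tUV + tgreen), where t is time on a patch, fit it against log ratio, and adopt the ratio giving zero. Accept it if a fresh group's confidence interval falls inside limits chosen beforehand. First arrivals may still be uneven, so compare those with controls that have had identical light exposure.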